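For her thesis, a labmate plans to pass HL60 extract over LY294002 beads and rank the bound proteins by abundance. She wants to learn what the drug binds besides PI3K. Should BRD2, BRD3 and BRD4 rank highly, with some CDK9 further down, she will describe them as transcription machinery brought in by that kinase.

That description would dismiss real targets. These three BET proteins are the most abundant proteins on LY294002 beads in HL60 extracts, and the drug binds BRD4's first bromodomain directly. I-BET151 blocks their capture, whereas ATP does not, so finding CDK9 does not make them passengers. She should run ligand-free beads beside drug beads given vehicle, saturating I-BET151 or MgATP. She should expect the BET bands to vanish with I-BET151 and persist with MgATP, and she should list the trio as putative direct binders while completing that check.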